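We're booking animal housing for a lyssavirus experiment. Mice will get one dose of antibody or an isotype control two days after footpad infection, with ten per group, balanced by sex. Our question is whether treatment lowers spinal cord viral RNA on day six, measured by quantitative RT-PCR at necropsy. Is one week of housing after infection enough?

Sampling soon after a single treatment raises the possibility that growth has only been interrupted. That matters whenever an early reading stands in for the eventual outcome. Antibody-treated mice can relapse two to three weeks after dosing and die over two months after infection. Labs get differing results, so survival claims need verifying over months for each dosing day.

Your question, though, is about the burden on day six itself. These mice might well relapse if kept, but that couldn't change how much RNA their cords held that day. Book the week, collect as scheduled, and report the difference between groups as day-six viral RNA.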